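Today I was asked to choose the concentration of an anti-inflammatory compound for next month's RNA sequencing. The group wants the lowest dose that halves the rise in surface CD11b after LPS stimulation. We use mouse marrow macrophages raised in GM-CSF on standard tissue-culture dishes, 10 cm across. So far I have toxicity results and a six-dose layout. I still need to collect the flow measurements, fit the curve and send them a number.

I should limit Accutase to ten minutes at room temperature and gently scrape whatever stays behind. Waiting for release in the incubator would strip away some CD11b signal. If LPS or the compound changes susceptibility to that loss, the curve could shift and we would sequence the wrong dose. Normalizing to vehicle would not repair that.

My bench order is a rinse in PBS lacking calcium and magnesium, 4 mL of unwarmed enzyme, and a timer. When it rings, I transfer the floating cells to cold 10% serum medium, scrape the others into cold PBS, and merge both portions. Then I pellet them at 300 × g for ten minutes, wash, and add antibodies and viability dye.

Support for these conditions is modest, so before fitting anything I want extra unstimulated, LPS-only and top-dose dishes scraped after 15 minutes in EDTA on ice. Live-cell CD11b after Accutase divided by that after EDTA should be near one, and I will inspect survival and subset balance alongside it. If it is lower than replicate noise explains, I will cut the exposure or switch to EDTA.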